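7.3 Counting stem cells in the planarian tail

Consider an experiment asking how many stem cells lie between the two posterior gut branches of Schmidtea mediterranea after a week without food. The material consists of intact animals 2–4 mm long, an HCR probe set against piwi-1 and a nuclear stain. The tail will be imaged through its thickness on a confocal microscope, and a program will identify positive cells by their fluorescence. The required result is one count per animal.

The usual preparation borrows proteinase K digestion from conventional in situ hybridization. Its weakness is that it improves labeling at depth while leaving each cell scarcely brighter, so the program may still struggle to find cells. An SDS soak improves neither property.

The better treatment is DEEP-Clear S1, which markedly improves both. Although developed for depigmentation, it benefits animals that are already bleached. Its THEED, Triton X-100 and urea may extract lipids and loosen fixed tissue, though this explanation is unproven. Supplementary digestion offers no advantage.

Specimens are fixed in paraformaldehyde, reduced, stored in methanol, rehydrated and bleached in formamide/peroxide. They then spend **30 minutes in S1 at 37°C** and are washed in SSCT (5× SSC containing 0.1% Triton X-100). A 30-minute prehybridization precedes two hours in 10 nM probes, both at 37°C.

The second important choice is wash temperature. Four 30-minute changes of HCR wash buffer at **about 23°C** yield around three times the signal of the standard 37°C washes.

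After an SSCT rinse and equilibration in amplification buffer, specimens are amplified overnight at room temperature with each hairpin at 60 nM. They are washed in SSCT for more than an hour, post-fixed in 4% paraformaldehyde and quenched in 0.125 M glycine for ten minutes each, and washed again. ProLong Glass prevents drift during imaging, while 80% glycerol and Fluoromount-G give slightly more signal. Scale S4 destroys the fluorescence and must be avoided.

Support for this procedure comes from few transcripts and concerns signal quality, so the counts need their own validation. Examine individual deep sections, graph cell intensity against depth at constant settings, and compare manual and automated counts in the deepest region of interest. Irradiated animals and a no-probe sample check specificity under the less stringent washes.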